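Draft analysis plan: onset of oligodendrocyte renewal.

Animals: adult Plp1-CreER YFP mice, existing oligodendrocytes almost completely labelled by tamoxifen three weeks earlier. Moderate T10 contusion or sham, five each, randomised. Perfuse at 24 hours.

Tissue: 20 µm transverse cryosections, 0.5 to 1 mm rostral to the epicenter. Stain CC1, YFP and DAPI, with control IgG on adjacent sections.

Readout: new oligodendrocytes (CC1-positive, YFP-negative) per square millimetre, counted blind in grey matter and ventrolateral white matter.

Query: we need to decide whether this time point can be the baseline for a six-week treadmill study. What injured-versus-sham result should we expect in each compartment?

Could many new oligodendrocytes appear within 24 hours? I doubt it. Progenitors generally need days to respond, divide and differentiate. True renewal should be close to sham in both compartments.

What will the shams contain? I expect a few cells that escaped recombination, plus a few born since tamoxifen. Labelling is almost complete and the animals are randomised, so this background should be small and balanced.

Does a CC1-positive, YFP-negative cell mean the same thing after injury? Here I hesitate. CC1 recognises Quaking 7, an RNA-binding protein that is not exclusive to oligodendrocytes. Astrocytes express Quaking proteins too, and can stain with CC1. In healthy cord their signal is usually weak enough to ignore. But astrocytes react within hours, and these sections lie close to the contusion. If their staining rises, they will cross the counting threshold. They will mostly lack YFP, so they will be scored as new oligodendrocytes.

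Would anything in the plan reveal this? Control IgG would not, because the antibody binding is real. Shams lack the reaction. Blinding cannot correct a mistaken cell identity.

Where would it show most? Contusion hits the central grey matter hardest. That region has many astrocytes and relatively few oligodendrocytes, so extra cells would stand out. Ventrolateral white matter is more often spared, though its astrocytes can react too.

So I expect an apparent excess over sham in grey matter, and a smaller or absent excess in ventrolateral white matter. But why have I considered only glia? I have been assuming that neurons stay CC1-negative, and that rests on healthy cord. Grey matter within a millimetre of a contusion is full of stressed neurons, all lacking YFP. Any that gained CC1 signal by 24 hours would be counted as new oligodendrocytes. White matter has almost no neuronal cell bodies and shams have no contusion, so CC1 could work well in both while inflating the injured grey matter count. That is a real risk, though I cannot put a size on it.

I would therefore co-stain for NeuN and compare its overlap with CC1 in injured and sham grey matter. Large double-positive cells appearing only after injury would confirm neuronal labelling. Absent NeuN would settle less, because injury can weaken it, so every cell scored as new must also have a Sox10-positive nucleus.

White matter should be near sham and can serve as the treadmill baseline. Use grey matter only with the stricter definition, applied at both time points.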